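A virologist would naturally assume that viral DNA, once integrated, can be counted at leisure. Yet in dividing primary T cells carrying an HIV reporter, copies per cell dwindle, probably because cells with active copies are outgrown. A drug that both reduces integration and silences the remaining copies can therefore look useless a week later. Whenever a condition slows growth, a culture can drift away from that condition.

Exercise.

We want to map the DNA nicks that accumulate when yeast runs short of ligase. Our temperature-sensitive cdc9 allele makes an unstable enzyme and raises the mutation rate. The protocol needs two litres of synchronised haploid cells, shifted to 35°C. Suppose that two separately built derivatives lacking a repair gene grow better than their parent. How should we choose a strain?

Solution. Each candidate has been multiplied while carrying a handicap. Such growth rewards any cell that sheds the handicap, and that cell's descendants can fill the flask.

Ligase shortage corresponds to the active virus, and cells with more ligase to the silent carriers. Choosing for vigour could thus yield a map with too few nicks. Earlier sampling helps the virologist, but our strains may have changed during construction.

When a deletion seems to rescue this allele, measure the protein first. Grow wild type, parent and both derivatives at permissive temperature, shift them to 35°C for three hours, and immunoblot for ligase with a loading control. Both derivatives may have regained it, possibly through acquired suppressors, despite their separate origins. Reject any that keeps more ligase than the parent, and if both do, map nicks in the parent.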